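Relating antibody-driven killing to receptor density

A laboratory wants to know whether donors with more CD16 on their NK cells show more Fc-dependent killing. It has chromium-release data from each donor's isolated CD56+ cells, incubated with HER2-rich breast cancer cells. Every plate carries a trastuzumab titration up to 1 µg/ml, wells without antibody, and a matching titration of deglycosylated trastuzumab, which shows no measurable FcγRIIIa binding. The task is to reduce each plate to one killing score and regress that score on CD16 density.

Primary NK cells can respond to antibodies that appear inactive in binding assays and NK92 assays. On antigen-rich targets, deglycosylated trastuzumab can act like a roughly 200-fold weaker parent, reaching about 40% of the parent's lysis by 1 µg/ml. A score of parent minus control would therefore discard real killing. The amount discarded might itself vary with CD16 density, distorting the regression.

Build the score from the antibody-free wells instead.

1. Calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release).
2. Subtract the donor's lysis with effectors and targets alone from both titrations.
3. Fit a four-parameter logistic curve to the parent, confirming that both plateaus are present.
4. Regress its upper plateau on CD16 density.

Describe the deglycosylated titration separately. If it is still rising, give its top-dose lysis and its concentration shift at equal lysis. Before calling that signal Fc-independent, test F(ab')2 fragments or CD16 blockade, and check for leftover glycosylated antibody. The sizes quoted here rest on narrow evidence, so read the actual shift from each donor's curves.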